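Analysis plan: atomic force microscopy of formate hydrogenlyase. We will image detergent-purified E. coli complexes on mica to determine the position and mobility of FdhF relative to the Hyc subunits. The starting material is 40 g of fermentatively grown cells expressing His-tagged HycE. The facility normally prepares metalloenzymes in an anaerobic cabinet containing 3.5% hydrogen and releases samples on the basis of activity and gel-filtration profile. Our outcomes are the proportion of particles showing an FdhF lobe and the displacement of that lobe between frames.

Sample eligibility. The main analysis will use complexes lysed, purified and imaged in air. The cabinet would protect hydrogenase activity but leave almost no FdhF to image, and neither routine release test would reveal the loss. We will instead require an 80 kDa band, confirmed as FdhF by mass spectrometry, that co-elutes with the Hyc subunits in the earlier main gel-filtration species.

Pilot. Because support for the atmosphere effect comes from a single laboratory, we will first process 10 g of cells under each atmosphere with matched lysis and buffers. We will compare FdhF-to-HycE band ratios and assess yield before committing the remainder.

Particle analysis. We expect only some particles to carry FdhF. We will report that proportion and calculate frame-to-frame displacement within this subset alone. Particles lacking the membrane arm will be classified separately. Preparations will not be excluded for poor hydrogen uptake, since air lowers it roughly twentyfold.

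Interpretation. All findings will be attributed to the air-exposed complex. Movement near the [NiFe] subunit or membrane junction will be flagged as possible oxygen damage.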